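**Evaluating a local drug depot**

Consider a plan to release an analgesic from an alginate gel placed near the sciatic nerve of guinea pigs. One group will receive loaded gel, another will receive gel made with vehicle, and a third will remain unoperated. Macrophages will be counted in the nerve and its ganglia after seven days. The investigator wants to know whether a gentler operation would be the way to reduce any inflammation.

Before refining the operation, the investigator must establish how much of the response it causes. These groups cannot show that, because every operated animal also carries gel. Drug-free implants can have effects of their own. In rats, buffer-soaked collagen beside the spine increases ganglion and nerve macrophages beyond surgery alone, although the early rise in the injury marker ATF-3 is similar. If those cells come to digest collagen, alginate could behave differently, but it needs the same test before being treated as inert.

The test requires animals that undergo identical exposure and are closed without gel. About five are compared with five vehicle-gel animals on day 7. A blinded observer counts macrophages per tissue area in evenly spaced sections of nerve and ganglion, independently of any injury stain. A clear excess is assigned to gel plus vehicle, and otherwise the result is recorded as no effect detected at that time and group size.

The investigator should therefore add the surgery-only group, and pursue a gentler operation if its counts exceed those of unoperated animals.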